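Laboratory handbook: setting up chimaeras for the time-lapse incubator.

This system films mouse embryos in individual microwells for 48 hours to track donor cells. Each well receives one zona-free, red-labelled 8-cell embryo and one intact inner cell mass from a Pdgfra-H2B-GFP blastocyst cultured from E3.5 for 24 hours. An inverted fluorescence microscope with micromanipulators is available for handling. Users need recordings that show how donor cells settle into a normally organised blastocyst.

1. Assemble pairs before loading. Dropping both partners into a microwell leaves the contact face to chance.
2. Locate the ICM's green primitive endoderm layer under fluorescence, because selecting it by shape alone is untested.
3. Keep the partners apart in M2 with 300 µg/ml phytohaemagglutinin, so that they cannot stick prematurely.
4. **Turn the green face against the blastomeres, with the epiblast pointing away, and nudge until they adhere.** This step decides the outcome. The ICM cannot make trophectoderm and must be enclosed by the host. Outward-facing endoderm stays on the surface instead, producing embryos that can implant but do not reach term.
5. Rinse in M2 and load each pair into KSOM under oil.
6. Check orientation in the first frame, since a loose ICM could roll during loading.
7. Score surface GFP at the end as failed enclosure. Do not accept the software's cavitation call as success, because wrongly oriented pairs also cavitate.
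8. Stain your first batch for CDX2 to verify that unbroken trophectoderm surrounds every donor cell under these imaging conditions.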